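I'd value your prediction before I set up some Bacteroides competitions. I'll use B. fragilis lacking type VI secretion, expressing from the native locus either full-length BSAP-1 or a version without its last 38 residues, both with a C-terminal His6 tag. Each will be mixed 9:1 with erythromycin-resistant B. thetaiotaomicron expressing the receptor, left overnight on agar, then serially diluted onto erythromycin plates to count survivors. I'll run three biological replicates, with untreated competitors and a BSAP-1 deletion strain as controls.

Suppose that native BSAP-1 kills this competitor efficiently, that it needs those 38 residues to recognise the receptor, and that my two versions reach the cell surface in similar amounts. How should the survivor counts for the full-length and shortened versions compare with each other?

Colonies on erythromycin report the B. thetaiotaomicron cells that remain viable after the overnight mixture, given an erythromycin-sensitive producer. If BSAP-1 did nothing, counts could still fall below the untreated value because a ninefold excess of B. fragilis competes for nutrients and space. The deletion strain measures that background, along with any other antagonism, and is therefore the appropriate baseline. Type VI killing is absent, and similar surface amounts exclude a difference in delivery.

The main way a real difference could be hidden is through the His6 tag, which sits directly beside the recognition tail. To erase the contrast, it would have to nearly abolish binding, as might happen if the receptor buried the terminal carboxylate. Nothing given points to that arrangement. A 38-residue segment offers many internal contacts, and six flexible histidines can usually trail away from an interface. Overnight contact with excess producers should also tolerate a moderate loss of affinity. Nor is the tag likely to substitute for the missing tail and restore recognition to the shortened protein.

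The full-length version should therefore leave far fewer survivors than the shortened version, plausibly by orders of magnitude, although the exact gap cannot be predicted. Counts with the shortened version should be close to those with the BSAP-1 deletion strain, and both may lie somewhat below the untreated competitors.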